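Can a label work beautifully and still mislead me? I have been reading about genetic driver lines that light up fly neurons. A line can apparently shorten the branches it reveals, possibly through toxicity. Examining more brains only reproduces the short shape, since they all carry that driver.

Then there are the sensitive, slow calcium indicators used in the mouse dentate gyrus. Strong expression makes neurons more excitable, possibly by buffering calcium, and can bring on seizures that early and final checks miss. In both cases, a good signal says nothing about whether the cell is behaving normally.

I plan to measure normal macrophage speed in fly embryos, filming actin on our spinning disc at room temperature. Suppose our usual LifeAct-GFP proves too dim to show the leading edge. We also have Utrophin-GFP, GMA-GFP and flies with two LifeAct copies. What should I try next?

Each option puts a binding protein on the machinery whose output I want, and choosing by brightness ignores what that binding does. My reporter corresponds to the driver or indicator, and speed to branch length or firing. I suspect that I could slow the macrophages and publish that as normal, though these analogies can't fix the direction.

A closer warning comes from pupal fat body cells with Lsp2-Gal4. There LifeAct-GFP is the one to use, because it leaves speed without significant change, whereas Utrophin-GFP and GMA-GFP alter it. GMA-GFP does so without Utrophin's visible bundles, despite earlier use in those cells. Neither pictures nor precedent can clear my candidates.

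That ranking may not hold in macrophages, and doubling LifeAct needs its own test. I'll track nuclear mCherry with and without each candidate, matching driver, stage and frame interval. Treating embryos as replicates, I'll estimate each speed ratio with a confidence interval, and take a usable reporter only if both its bias and its actin dynamics are acceptable.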